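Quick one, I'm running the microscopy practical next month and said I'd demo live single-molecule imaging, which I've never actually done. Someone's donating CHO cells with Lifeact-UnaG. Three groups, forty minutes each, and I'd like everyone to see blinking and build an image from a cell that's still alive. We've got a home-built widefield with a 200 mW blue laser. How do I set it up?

Use an oxygen scavenger, or blinks will be faint and the light can freeze cells. Prepare warm phenol-red-free, high-glucose DMEM with 2% glucose and 75 mM HEPES at pH 8. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.5 µM fresh bilirubin, protected from light. Skip serum, which binds bilirubin. Use a fresh, well-filled glass-bottomed dish per group, plus spares.

You'll need a laser near 488 nm, GFP filters, a 1.4 NA or higher oil objective and an EMCCD or sCMOS. Enclose the beam and block the eyepieces.

Focus on a thin cell edge at low power, then raise it to roughly 300 W/cm² (about 5 mW at the sample over a 40 µm field). Once blinks separate, record 3,000 frames at 20 ms and reconstruct in ThunderSTORM. Lower the bilirubin if they overlap.

Allow ten minutes for setup, fifteen for imaging and fifteen for analysis. CHO tolerance of this buffer is uncertain, so rehearse a week ahead, checking that edges still move afterwards, and save that dataset as backup.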